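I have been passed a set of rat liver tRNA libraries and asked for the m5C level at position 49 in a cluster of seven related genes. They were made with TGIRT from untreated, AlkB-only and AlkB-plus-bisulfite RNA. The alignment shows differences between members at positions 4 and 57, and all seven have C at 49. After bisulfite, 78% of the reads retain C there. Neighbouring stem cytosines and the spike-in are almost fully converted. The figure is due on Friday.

Pooled genes make me pause, because retained C can sometimes originate from uridine. That happens when some expressed members encode U at the queried position and carry a modification, typically thought to be acp3U around position 20, that survives AlkB and is copied by TGIRT so that it reads as C.

Here every member has C at 49. The differences at 4 and 57 put no uridine into the column I am counting, so that source of false signal is absent. In the mixture expression f·m + (1−f)·e, the C-encoding share f is 1. The uridine error term vanishes, and retention directly estimates the conversion-resistant fraction m. I have no need to separate members or adjust for dilution.

The ordinary checks are also satisfied. Position 49 is an established m5C site, it is far from the 5′ end, and the converted neighbours argue against a stem that bisulfite failed to open.

I will calculate C/(C+T) as usual and plot about 78% m5C at position 49, labelled as a value for the whole cluster.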